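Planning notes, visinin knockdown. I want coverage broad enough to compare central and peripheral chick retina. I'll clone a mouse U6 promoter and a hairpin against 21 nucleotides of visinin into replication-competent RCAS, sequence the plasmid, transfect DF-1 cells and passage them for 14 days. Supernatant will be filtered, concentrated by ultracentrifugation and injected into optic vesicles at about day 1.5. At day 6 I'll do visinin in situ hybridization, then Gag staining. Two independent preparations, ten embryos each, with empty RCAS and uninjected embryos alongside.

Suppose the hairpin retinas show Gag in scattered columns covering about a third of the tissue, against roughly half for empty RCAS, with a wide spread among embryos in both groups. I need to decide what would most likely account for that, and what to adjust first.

Let's begin with what Gag staining reports, which is cells making viral protein. An infected progenitor leaves a radial column of descendants, and the virus spreads among dividing neighbours. Scattered columns are therefore what we expect from incomplete early infection. Even empty virus reaches only half the tissue and varies widely, so our main limitation is shared by both groups. Infectious dose, leakage and needle placement could easily produce that spread.

Could the hairpin attack its own virus? The viral transcripts do carry the target, but it is folded into a stable stem, which makes it a poor substrate for silencing. Strong suppression would compound over successive rounds of infection and should leave hairpin retinas far more sparsely infected. A third against a half needs only a roughly twofold difference in effective dose, well within the variation between untitred concentrates, especially when one virus carries an insert. Self-targeting may contribute, but we don't need it to explain this gap.

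Now suppose the cassette were missing altogether. We would see the same Gag columns, because deleted virus still makes Gag. Fourteen days of passage gives such variants time to arise, although a cassette this small is usually tolerated. Deletion wouldn't explain lower coverage, but it would matter for interpreting unchanged visinin, and RT-PCR across the insert in each stock would check it.

Our likeliest explanation is ordinary variation in titre and delivery, perhaps with a modest cost from the insert. We should first titre both stocks on DF-1 cells, match them at roughly 10⁸ infectious units per ml or more, and use tracer dye to confirm consistent filling of the vesicle. We can then compare infected and uninfected patches within each retinal region. Redesign becomes worthwhile only if the hairpin virus repeatedly lags well behind at matched dose.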